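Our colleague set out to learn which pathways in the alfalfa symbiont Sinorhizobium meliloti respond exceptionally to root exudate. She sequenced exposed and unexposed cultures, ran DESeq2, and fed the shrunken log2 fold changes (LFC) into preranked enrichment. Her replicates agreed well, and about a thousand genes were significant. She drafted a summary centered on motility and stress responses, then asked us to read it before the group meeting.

The draft identifies large changes, but calling them exceptional requires knowing how far those genes normally move. Motility and stress genes tend to have high transcriptional plasticity (TP), meaning that their expression varies widely across conditions. They start with an advantage over tightly regulated housekeeping pathways. Good replication and shrinkage do not remove that advantage, because it is real biology.

The main revision is to judge each change against an external measure of TP. She should assemble several hundred S. meliloti samples spanning many conditions. If no such collection exists, she should keep her analysis and describe it as a ranking of absolute change.

With the counts in hand, she should eliminate genes shorter than 150 bp, use trimmed mean of M-values normalization, and derive reads per kilobase per million (RPKM). Genes undetected in over 1% of samples or within the lowest 1% of Shannon diversity should go, as should samples lacking expression of over 5% of genes. A first-degree LOESS curve with span 0.7 then relates each gene's standard deviation of log2(RPKM + 1) to its mean. TP equals the gene's residual plus the average fitted standard deviation.

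Next, among genes with a TP value and adjusted P < 0.05, she should look for a positive Spearman correlation between TP and |LFC|. If it is present, she should fit first-degree LOESS curves of log10|LFC| on log10(TP), with span 0.5, one for increases and one for decreases. Each gene receives sign(LFC) × (10^e + 10^m), e being its residual and m its curve's mean fitted value. Any remaining trend with TP calls for reconsidering the span.

Finally, she should run enrichment on the descending scores and on the same genes' LFC, tabulating gained, lost and consistent pathways at adjusted P < 0.1. Should motility disappear, it may still respond, though within its customary range. Gained pathways need independent confirmation, since biological support for the adjustment is narrow. The summary should also include Wald ranking, against which this score has not been tested.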